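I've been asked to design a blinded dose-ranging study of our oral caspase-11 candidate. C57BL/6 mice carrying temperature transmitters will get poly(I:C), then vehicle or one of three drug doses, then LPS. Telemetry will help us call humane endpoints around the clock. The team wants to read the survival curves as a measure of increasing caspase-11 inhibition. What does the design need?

I'm tempted by a mild challenge, since sparing most *Casp11*−/− mice leaves room for a graded response. But primed mice need TLR4 to die below roughly 25 mg/kg LPS. Increasing TLR4 blockade could draw the same curves, and telemetry wouldn't tell me the difference.

So I need a challenge that our primed *Tlr4*−/− mice don't survive. I'll pilot 25 mg/kg in PBS and go higher if they recover. Even deleting caspase-11 saves only about one mouse in four there. I'll request enough animals to detect that much rescue and keep the challenge high.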